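Biological functions share parts, so an alteration aimed at one often disables another. The whole defect is then attributed to the intended target.

In the yeast complex that recognises replication origins, the Orc4-R267A mutation is used to block ATP hydrolysis while sparing DNA binding. Under stringent conditions, however, it also abolishes the boost that ATP gives to binding. Failures caused by a weak grip on DNA get blamed on hydrolysis.

Similarly, the S94A mutation in the gene regulator YAP is used to sever its link with the partner TEAD, but also weakens association with another partner, SRF. In mammary cells it can eliminate responses that depleting TEAD actually increases. Both mutants make a function look necessary through damage done elsewhere.

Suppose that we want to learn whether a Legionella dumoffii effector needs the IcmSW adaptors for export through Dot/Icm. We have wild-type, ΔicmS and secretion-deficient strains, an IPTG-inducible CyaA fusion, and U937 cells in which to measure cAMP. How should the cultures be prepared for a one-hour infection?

Here the supposedly selective change is the icmS deletion, and the function assumed to survive, like DNA binding or SRF association, is secretion itself. In L. pneumophila that assumption fails at entry into stationary phase, when ΔicmS cells degrade the coupling protein DotL and export even adaptor-independent effectors poorly. If L. dumoffii does likewise, a conventional post-exponential harvest would overstate dependence. That is a suspicion to test.

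The yeast and YAP problems call for a different tool, but here the same mutant may serve at an earlier hour. Merely matching phases would leave any mutant-specific loss in place. Sample both strains hourly and immunoblot equal cell amounts for DotL. Then borrow the L. pneumophila schedule, which relies on the apparatus working during growth: induce in early exponential phase for about 2.5 hours, and harvest in late exponential phase before DotL falls. Confirm that wild-type export is well above background at that point. Interpret the candidate only if an effector known to be adaptor-independent in this species is delivered about equally by both strains.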